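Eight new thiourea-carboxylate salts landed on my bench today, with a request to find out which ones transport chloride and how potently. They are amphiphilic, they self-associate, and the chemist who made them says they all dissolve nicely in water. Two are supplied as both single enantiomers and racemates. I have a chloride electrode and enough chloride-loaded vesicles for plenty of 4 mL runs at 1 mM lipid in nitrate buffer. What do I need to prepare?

The efflux measured for a self-associating amphiphile can depend on the solvent it arrives in. Something that transports from DMSO may look like the blank from plain water, so taking advantage of the water solubility could cost me real hits.

I'll make all the stocks at 5 mM in neat DMSO and pipette them straight into the stirring suspension, with no intermediate dilution in buffer.

The volume I need is (mol%/100) × lipid concentration × suspension volume / stock concentration. For my opening dose of 10 mol%, that is 0.10 × 1 mM × 4 mL / 5 mM, or 80 µL, roughly 2% DMSO.

For other doses I'll alter only the volume, since a different stock strength might aggregate differently. Each volume needs its own DMSO blank, and I'll stop where the solvent starts making the vesicles leak. Compounds like these can need upwards of 15 mol% to release half the chloride, so I won't reject anything at the opening dose. Fitting efflux at 270 seconds to the Hill equation will give me the dose for 50% efflux.

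How far can I trust DMSO? The case rests on a single family, and labs don't all agree. Some of those compounds are about as potent from 95:5 water/ethanol in a pH-gradient assay, and it isn't known why that outcome differs. I'll repeat a few of mine from water and from 95:5 water/ethanol, keeping assay, dose and vesicle batch fixed. Any gap left after subtracting blanks means delivery matters. No aqueous negative gets called inactive without a DMSO run.

The racemates need their own check, because they may aggregate even in DMSO. I'll run quantitative proton NMR at 5 mM against an internal standard and look for missing signal.

Finally, I'll write the stock solvent and concentration beside every potency and, if the eventual use requires aqueous delivery, test that formulation too.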